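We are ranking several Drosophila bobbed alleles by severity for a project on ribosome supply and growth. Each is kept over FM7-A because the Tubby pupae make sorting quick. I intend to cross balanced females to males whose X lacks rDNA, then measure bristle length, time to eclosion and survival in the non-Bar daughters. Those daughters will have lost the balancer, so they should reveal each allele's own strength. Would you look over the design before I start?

Clean up the stocks before measuring anything, because losing Bar does not mean losing all of FM7-A. This balancer is a translocation with two separable parts. Ts(1) bears Bar and Tubby, while the unmarked Ts(4) is a whole fourth chromosome joined to the rDNA and essential X-tip genes. A non-Bar daughter can inherit Ts(4), and its rDNA can make a severe allele look mild.

Begin by adding both parts to your crossing diagrams. Balancer males must have Ts(4), heterozygous balancer females can survive without it, and flies with ordinary X chromosomes tolerate one or two copies. Simple outcrossing therefore does not guarantee its removal.

Next, put each allele over a different balancer, such as FM7c. The evidence concerns the publicly distributed FM7-A strain and does not implicate other FM7 balancers.

Then introduce a recessive fourth-chromosome marker and make it homozygous. This is the decisive step, since a fly with two marked fourths has no Ts(4). Keep to this order, because FM7-A males homozygous for the marker lack their X tip and die. Clean the tester stock in the same way if it has FM7-A in its ancestry.

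To confirm that the new balancer is intact, mate females carrying it to males homozygous for the recessive marker, and backcross the balancer daughters to such males. Expect the marker in about half the balancer sons. If it appears in balancer daughters but essentially never in balancer sons, you still have the translocation.

Finally, run a small version of your bobbed cross with the cleaned stocks, counting sons and daughters separately. Estimate the fraction of daughters in the class you need, and divide your target number by its lower confidence limit to size the full experiment. Leave out any earlier survival ratios based on FM7-A sisters, since hidden rDNA can inflate the test class and a missing X tip can reduce the reference class.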